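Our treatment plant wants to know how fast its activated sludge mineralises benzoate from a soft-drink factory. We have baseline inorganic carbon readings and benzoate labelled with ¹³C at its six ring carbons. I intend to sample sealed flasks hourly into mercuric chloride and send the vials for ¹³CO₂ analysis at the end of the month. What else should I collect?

Organic matter binds mercury, so you cannot assume that even heavily dosed sludge stops degrading benzoate while the vials wait. Collect a second, poison-free sample at the start and every hour, freeze it straight away, and assay its labelled benzoate.

Each micromole consumed can yield at most six micromoles of excess inorganic ¹³C. If a vial holds more than its frozen partner allows, beyond the error of both measurements, omit it from the rate and report it. Growth also uses carbon, so this comparison may overlook slight activity during storage.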